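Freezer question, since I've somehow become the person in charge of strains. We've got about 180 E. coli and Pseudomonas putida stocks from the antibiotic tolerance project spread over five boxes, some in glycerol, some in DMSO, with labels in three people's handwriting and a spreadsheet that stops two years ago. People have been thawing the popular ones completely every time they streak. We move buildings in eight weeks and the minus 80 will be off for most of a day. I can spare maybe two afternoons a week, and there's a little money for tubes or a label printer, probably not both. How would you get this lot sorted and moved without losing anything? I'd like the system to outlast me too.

I'd spend the money on cryotubes and make a fresh duplicate set that sits out the move in someone else's minus 80. A second copy protects you far more than printed labels, and a cryo marker is fine for a short number.

Book that freezer space now, then spend two weeks on the inventory. Work on dry ice, photograph the labels, and give each strain a permanent number. In one shared sheet, record species, genotype, plasmid, selection, source, original label, cryoprotectant and position. Ask the three label writers about mysteries, and keep anything unresolved.

Over the next four weeks, regrow about 45 strains a week, irreplaceable and much-thawed ones first. Streak on LB with any plasmid selection, E. coli at 37°C and P. putida at 30°C. Pick colonies the next day for overnight cultures, then freeze two tubes each in 15 to 20% glycerol, which also suits the DMSO strains. Ask a colleague to cover that short third visit. Use several matching colonies, or a sweep for evolved populations, and minimise passaging because tolerance can drift. Check the popular strains by PCR and a familiar phenotype. If one won't grow, try a generous scrape in antibiotic-free broth. Keep all the originals.

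Use week seven to test a sample of the new stocks and deliver the backups, leaving week eight for stragglers. If time runs short, duplicate the irreplaceable strains and move the rest as they are. On the day, tape the boxes shut and bury them in dry ice in a vented foam chest, allowing about 10 kg per day and a spare day. Reload only once the freezer is holding temperature.

Afterwards, keep the backups as untouched masters and make extra working tubes of the favourites. Name a deputy, put the sheet on a lab-owned drive, and post two rules on the door: scrape stocks while frozen, and nothing goes in without a number and an entry.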